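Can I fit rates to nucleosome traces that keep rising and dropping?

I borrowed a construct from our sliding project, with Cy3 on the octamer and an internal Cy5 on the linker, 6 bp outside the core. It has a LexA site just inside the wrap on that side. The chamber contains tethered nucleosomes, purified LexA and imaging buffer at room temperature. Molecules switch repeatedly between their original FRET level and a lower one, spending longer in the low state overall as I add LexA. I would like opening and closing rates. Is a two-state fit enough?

Yes, a two-state fit is the right starting point.

Repeated rises and drops need more care when a remodeller pulls an internal entry-side dye into the core. The dye may resist entry, so each cycle could be a failed attempt, and you would compare labelled with unlabelled nucleosomes in a gel sliding assay. You would also omit ATP, since remodeller binding alone can generate about half the rise and a similar frequency of resets. Support for dye obstruction is slim and differs among labs, so your sliding colleagues should check their own enzyme.

Your chamber has no remodeller. LexA captures DNA that has transiently unwrapped, and on rewrapping your dye returns to its place outside the core. Nothing threads it inward, so proceed normally.

1. Pick molecules with a single donor and acceptor, all from the same octamer labelling class.
2. Apply your background, leakage and detection corrections, and compute E = acceptor / (donor + acceptor).
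3. Discard blinks and bleached stretches. Direct acceptor excitation distinguishes dark Cy5 from an open nucleosome.
4. Fit a two-state hidden Markov model and extract the dwell times, treating each trace's first and last dwells as incomplete.
5. Fit each state's survival curve to S(t) = exp(−kt). High-FRET dwells give the apparent opening rate, and low-FRET dwells give the closing rate. Check the residuals before adding more states.
6. Plot both rates against LexA concentration. For simple capture, opening should speed up with concentration while closing stays roughly constant.
7. Confirm that the fraction of time spent open is close to k_open / (k_open + k_close).

Describe the results as rates of entering and leaving the LexA-trapped state. Spontaneous unwrapping is often too brief for a camera to resolve, so include your frame time when you report them.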